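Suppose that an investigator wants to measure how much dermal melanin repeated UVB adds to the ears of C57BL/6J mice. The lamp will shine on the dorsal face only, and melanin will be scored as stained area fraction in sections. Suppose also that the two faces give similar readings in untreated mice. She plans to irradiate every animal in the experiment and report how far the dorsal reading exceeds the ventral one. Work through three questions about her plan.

Question 1. Will her difference equal the increase in the exposed dermis?

No, it will be too large. With repeated dorsal UVB in these mice, dermal melanin goes up on the exposed face and down on the shaded face, ending below the unirradiated level there. Her difference treats both movements as gain. Similar starting values do not help, because the treatment itself moves the reference. Looking at the shaded epidermis would not alert her either, as its melanin shows no detectable change.

Question 2. How should she run and analyse the experiment?

She should first set aside matched mice that receive the same depilation and anaesthesia but no UVB. This is the change that matters most. If she adds progesterone and stress, she cannot economise by using the shielded opposite ear, which darkens too in such animals.

Next she should stain both groups together and score the dermis and epidermis separately on each face. She then compares dorsal with control dorsal, and ventral with control ventral, for each layer. The dorsal dermal comparison gives the increase she wants.

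The ventral dermal comparison checks her own setup. The fall is known in young females given broadband UVB at 60 mJ/cm² daily for 28 days, and is not established for males or other regimens. If her irradiated mice read lower there than controls, a within-ear reference inflates her result.

Question 3. If the exposed dermis is clearly darker, may she say that the ear's dermis gained pigment overall?

That claim needs a further step, which is to total the two faces in each mouse and compare the groups. The epidermal total clearly rises with UVB. The dermal total is not detectably different from that of unirradiated mice, although a true increase could be lost in the scatter. She should report each face against its control and let her own totals decide whether to claim an overall gain.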